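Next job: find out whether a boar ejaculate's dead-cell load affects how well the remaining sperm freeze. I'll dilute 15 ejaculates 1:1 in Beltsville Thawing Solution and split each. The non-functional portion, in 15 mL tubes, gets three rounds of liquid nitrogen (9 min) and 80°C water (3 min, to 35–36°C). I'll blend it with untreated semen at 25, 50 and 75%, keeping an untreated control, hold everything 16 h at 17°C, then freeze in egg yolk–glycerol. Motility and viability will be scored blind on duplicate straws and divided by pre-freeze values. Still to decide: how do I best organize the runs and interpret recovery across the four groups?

If this gave me a wrong answer despite a healthy untreated control, I would first suspect survivors in the killed portion. At 75%, even 3% survival would supply roughly a tenth of the live cells. But boar sperm are very cold-sensitive, and three unprotected freeze–thaw rounds should leave essentially none. A motility and viability check on each killed batch is enough.

Next I would look at the denominator. Dividing by pre-freeze values correctly cancels simple dilution: 80% falling to 40% and 20% falling to 10% both mean 50% recovery. However, material released by dead cells could harm their neighbours during the 16 h hold, and a baseline taken at mixing would count that as freezing damage. Measuring both at mixing and after the hold separates the two. The 75% group will also have few live cells per field, so I would count more cells there.

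I would go ahead, processing all four groups from each ejaculate together, rotating their order, and matching total sperm concentration, centrifugation, cooling and thawing. I would divide each post-thaw value by that blend's own post-hold value, average the duplicate straws, and fit recovery against measured dead-cell load with ejaculate as a block. Equal recovery would mean that dead cells merely dilute the sample. Recovery falling with load, which I think likelier, would mean that killed semen, including what its cells release, makes the remaining sperm freeze less well.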